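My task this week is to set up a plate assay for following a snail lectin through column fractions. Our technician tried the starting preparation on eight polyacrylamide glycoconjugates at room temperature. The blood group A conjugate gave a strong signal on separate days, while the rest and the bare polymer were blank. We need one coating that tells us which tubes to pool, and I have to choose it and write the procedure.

Do those seven blanks need more work? They would if I meant to say that the lectin ignores those sugars. A glycan can look negative on polyacrylamide yet bind on albumin, so a specificity claim would need both carriers, a run at 4°C and a look at naturally displayed glycans.

But I need just one working coating, and I have it. The lectin evidently reaches A on this polymer at room temperature. Nothing in the pooling decision rests on the other seven, so I'll go ahead with the single carrier.

First I'll record the product, lot, spacer and loading, and set aside enough for the entire purification. That keeps the presentation constant from plate to plate.

Next I'll confirm that the signal depends on the sugar. I'll preincubate the starting preparation with soluble A conjugate, beginning around 400 µg/ml, and treat a second portion with one of the conjugates that gave no signal. I want to see inhibition by A and little or none by the control.

Then I'll coat at about 10 µg/ml, with glycan-free polyacrylamide in neighboring wells, and block as usual. A titration of the starting material will show me the range in which signal still rises with concentration.

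For each column run, I'll dilute fractions into the same binding buffer and test two or three dilutions, subtracting the bare polymer readings. Every plate gets a buffer blank and a reference aliquot of starting material. If we elute with free sugar, I'll dialyze the samples first so that it doesn't compete with the coating.

Finally I'll line up the activity peak with the protein gel and pool the active, clean fractions. The procedure will say that activity was followed on blood group A polyacrylamide at room temperature, and it will make no claim about the lectin's full specificity. I can start with what is in the freezer.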